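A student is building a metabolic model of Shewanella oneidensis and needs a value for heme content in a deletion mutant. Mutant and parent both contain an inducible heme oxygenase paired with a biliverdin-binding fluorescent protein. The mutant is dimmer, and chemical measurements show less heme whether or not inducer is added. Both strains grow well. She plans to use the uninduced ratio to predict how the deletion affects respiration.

**1. Does her ratio describe the deletion alone?**

She cannot assume so. Uninduced cells may still make some oxygenase, which consumes heme and can affect each genotype differently. Chemical agreement validates the readout only in those cells, and healthy growth does not establish normal heme balance. Without the construct, the mutant could have more heme than its parent, sending her model in the wrong direction.

**2. How does she obtain the right input?**

She grows replicate cultures of both genotypes in parallel as induced, uninduced and plasmid-free groups, matching medium, heme supply and harvest. From chemical heme per biomass, she computes R = mutant/parent. The plasmid-free R enters the model once pyridine hemochrome and porphyrin fluorescence, corrected with an unheated blank, agree. To test construct dependence, she checks whether the confidence interval for log(R with sensor) − log(R without) excludes zero.

**3. Could she adjust her existing value instead?**

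No correction factor exists. Evidence for reversal is limited, and some mutants keep their direction, so she must measure her own.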